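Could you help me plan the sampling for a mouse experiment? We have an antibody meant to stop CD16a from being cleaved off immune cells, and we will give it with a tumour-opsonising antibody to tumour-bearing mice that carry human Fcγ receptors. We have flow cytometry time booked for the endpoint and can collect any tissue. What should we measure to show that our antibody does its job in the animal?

Make blood NK cells your primary readout. An opsonising antibody such as cetuximab lowers their CD16a, and a working blocker prevents that loss. Tumour NK cells and macrophages can show lower CD16a even when the combination inhibits growth, probably because synthesis and internalisation also set surface levels there. Blood monocytes may have no loss to rescue.

1. Assign 7–10 mice each to isotype, opsonising antibody, the combination and, ideally, blocker alone.
2. Give 0.1 mg of each antibody on days 5 and 6, then weekly.
3. Collect anticoagulated blood on day 21, lyse red cells and stain promptly in the cold, using an anti-human CD16 clone confirmed not to compete with the blocker.
4. Gate live CD45⁺CD3⁻NK1.1⁺ singlets, excluding myeloid cells, without using CD16.
5. Set positivity by fluorescence-minus-one and calculate 100 × CD16a⁺ NK cells / all NK cells per mouse.

First confirm that the opsonising antibody lowers this percentage relative to isotype, then test whether the combination exceeds that group. The evidence is narrow and partner antibodies differ, so pilot both comparisons.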